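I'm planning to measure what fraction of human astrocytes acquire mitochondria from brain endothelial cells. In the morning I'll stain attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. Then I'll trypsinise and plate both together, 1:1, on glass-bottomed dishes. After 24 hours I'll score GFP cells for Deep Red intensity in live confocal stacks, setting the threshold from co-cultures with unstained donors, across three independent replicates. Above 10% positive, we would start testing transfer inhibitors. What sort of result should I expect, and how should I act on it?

Your readout counts astrocytes that acquire dye, so its meaning depends on whether dye can travel without mitochondria. GFP identifies the recipients, and confocal stacks should distinguish internal signal from an overlying endothelial cell. Unstained donors account for autofluorescence and GFP bleed-through. However, those control dishes lack any source of free dye, so anything that leaks from stained donors will count as transfer.

MitoTracker Deep Red is a membrane-permeant cation that accumulates in polarised mitochondria. Some reacts with protein thiols, but the unreacted portion can leave again. Three rinses remove extracellular dye, and the hour's rest and trypsinisation remove some more, without ensuring that the intracellular reservoir is empty. You then give it 24 hours beside an equal number of astrocytes, whose own mitochondria will concentrate whatever escapes. The resulting signal would be intracellular and mitochondrial in shape, so good imaging would not expose it, and it would recur in all three replicates.

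Because far-red autofluorescence is low, even slight leakage could cross your threshold. You should expect well over 10% positive, possibly most astrocytes, whether or not any organelles move. Labelling throughout the recipient network would suggest dye transfer, although imported mitochondria can also fuse with that network. A conditioned-medium control could reveal leakage, but a negative result would miss dye passed at close contacts. Inhibitors would not settle the matter either, since changing contact or membrane potential can change dye uptake.

The risk of launching an inhibitor study on a false positive is high enough to change the label first. Express a matrix-targeted fluorescent protein, such as mito-mCherry, in the endothelial cells and score GFP astrocytes containing red structures within their volume, setting the threshold with unlabelled donors. Expect a smaller fraction, and apply your 10% rule only to that measurement.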